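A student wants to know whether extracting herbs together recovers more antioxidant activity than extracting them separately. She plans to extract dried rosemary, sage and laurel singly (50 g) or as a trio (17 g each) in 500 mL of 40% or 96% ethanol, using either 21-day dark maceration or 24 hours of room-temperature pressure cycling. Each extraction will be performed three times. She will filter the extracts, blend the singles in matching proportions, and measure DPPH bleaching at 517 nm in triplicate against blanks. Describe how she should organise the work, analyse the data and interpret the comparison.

Let's draw four conditions, two solvents by two methods. Each needs three singles and a trio, extracted three times, giving us 48 extractions. We use one uniformly ground lot of each herb and run three blocks, staggering the starts so both methods finish together. Within each block and condition, we blend equal volumes of the singles.

Now, what else do our materials do? Ethanol extracts pigments that absorb at 517 nm, and changing its strength can precipitate resins and alter DPPH kinetics. These extracts need substantial dilution, though, so extract-only blanks, a common final solvent and a fixed reading time in the dark should leave little error.

Water and headspace air let carnosic acid from rosemary and sage oxidise over 21 days, even in darkness. That could change the ranking of methods, but each trio and its blend have the same exposure. If one herb protects another's antioxidants during extraction, that belongs to the effect we want.

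Filters and vessel walls can bind phenolics, and spent leaves retain liquid. With grams of extracted material, surface losses should be small if we avoid nylon and discard the first filtrate. Retained liquid is more substantial, so we drain consistently and record volumes.

The comparison is therefore sound. We convert bleaching within the linear range to Trolox equivalents per gram of dry herb, which also handles the 2% difference between 51 and 50 g. We average the triplicate readings, leaving three trio-to-blend ratios per condition, and analyse their logarithms against solvent, method and block, reporting confidence intervals. A ratio convincingly above one means co-extraction recovers more DPPH-scavenging activity, below one means less, and an interval spanning one means no demonstrated difference. Because both samples contain all three herbs during the assay, we can attribute a difference to extracting them together.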